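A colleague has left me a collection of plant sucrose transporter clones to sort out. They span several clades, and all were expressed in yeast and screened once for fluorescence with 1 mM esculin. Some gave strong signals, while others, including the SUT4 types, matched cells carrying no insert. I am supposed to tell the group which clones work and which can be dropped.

I can provisionally keep the positives, but what does a negative mean here? The fraction of maximum transport is S/(Km + S), with S the esculin concentration. When Km is well above 1 mM and capacity is modest, a healthy transporter can disappear into background. Dropping those clones could simply remove the low-affinity ones.

So the main job is a rescreen at 1, 2, 4 and 8 mM esculin, starting at pH 5. Background may climb too, which means I need no-insert cells at every step. I will allow an hour at 30 °C, wash twice and normalize fluorescence to cell density. Wherever a repeatable gap opens, I will challenge it with 20 mM sucrose. Losing somewhat under half the uptake would be reasonable, provided glucose and sorbitol each do much less.

Other groups' findings are inconsistent, so I must confirm the benefit clone by clone. I do not expect it for monocot type II proteins, which do not accept esculin. Those and any remaining negatives get a radiolabelled sucrose assay before I drop them.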